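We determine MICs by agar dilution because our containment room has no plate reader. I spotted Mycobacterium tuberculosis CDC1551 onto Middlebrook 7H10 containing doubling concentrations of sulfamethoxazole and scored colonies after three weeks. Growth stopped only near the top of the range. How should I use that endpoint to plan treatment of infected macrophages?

Colonies appear wherever bacteria retain enough usable folate. On B12-free 7H10, MetH-defective CDC1551 recycles folate through MetE. Macrophages probably supply B12, which represses MetE, traps methylfolate and greatly strengthens sulfonamides, so your endpoint may be far too high.

Pour three series: plain agar, agar with B12 starting at 1 µM, and agar with B12 plus 1 mM methionine to test for simple starvation. Spot MetH-intact H37Rv alongside, and require growth on each drug-free plate. Confirm on your agar that B12 lowers only CDC1551's MIC, then cover both its endpoints in macrophages, using both strains.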